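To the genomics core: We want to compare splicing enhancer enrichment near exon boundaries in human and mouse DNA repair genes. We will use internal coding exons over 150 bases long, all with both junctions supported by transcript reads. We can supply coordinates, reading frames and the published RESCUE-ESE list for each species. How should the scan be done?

Misplaced boundaries would normally be our first concern, but your transcript support covers that.

Using a different predicted list for each species can make prediction errors look like evolution. For that to reverse a boundary signal, a list must favour sequence that boundaries avoid. The zebrafish list probably misleads for this reason: it is mostly C-rich and A-poor and favours amino acids avoided near boundaries, although those boundaries resemble mammalian ones.

Your species, however, are human and mouse. Both published lists are already known to agree with motif-free trends, favouring the amino acids that become commoner towards boundaries. Go ahead and scan each species with its own list. Divide matches by the number of hexamer windows, separately for each flank and the core, and compare the flank-to-core enrichment between species.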